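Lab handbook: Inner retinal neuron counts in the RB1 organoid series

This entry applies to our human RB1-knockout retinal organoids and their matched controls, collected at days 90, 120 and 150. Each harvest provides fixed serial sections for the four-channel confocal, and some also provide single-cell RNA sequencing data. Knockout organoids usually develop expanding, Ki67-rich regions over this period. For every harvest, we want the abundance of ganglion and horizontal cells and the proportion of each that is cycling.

1. Stain each counting section for nuclei, Ki67, one neuronal marker and one cone-lineage marker. Use SNCG or RBPMS for ganglion cells and PROX1 or LHX1 for horizontal cells. This is the decisive step, because proliferating cone precursors can express SNCG and PROX1, making a dwindling population appear to grow. Never trade the cone channel for another neuronal marker, since several are affected. Neighboring sections cannot establish a cell's identity.

2. Validate the cone antibody on both genotypes. RXRγ exposes the cone-like cells but also marks some normal ganglion cells. If control neurons are being excluded, try CRX or OTX2 and confirm tumor labeling.

3. Follow each cell through a z-stack so that cytoplasm is not credited to a neighbor. Classify neuronal-marker-positive cells as candidate neurons if cone-negative and as cone-like if cone-positive. Record Ki67 for both classes.

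4. Calculate contamination as cone-like cells divided by the sum of both classes, for every antibody and genotype. Favor antibodies with low values, because even RBPMS and LHX1 need testing.

5. Calculate the cycling fraction as Ki67-positive candidates divided by total candidates. Also give numbers per organoid, since an expanding tumor lowers other cells' percentages.

6. Note each cell's position as a warning sign. Ganglion cells are mostly basal, while the look-alikes gather in the apical photoreceptor layer.

7. Investigate cycling candidates with an additional VSX2 panel, because progenitors also accumulate and can carry PROX1.

8. Compare with sequencing where available, after removing doublets and naming clusters from many genes. If the results conflict, search the proliferating cone cluster for your staining markers.

This procedure has not been benchmarked, so measure the overlap at every harvest. A reduced count cannot distinguish blocked differentiation from earlier death. Do not carry the interpretation over to mouse retinoblastoma, where interneurons themselves can divide.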